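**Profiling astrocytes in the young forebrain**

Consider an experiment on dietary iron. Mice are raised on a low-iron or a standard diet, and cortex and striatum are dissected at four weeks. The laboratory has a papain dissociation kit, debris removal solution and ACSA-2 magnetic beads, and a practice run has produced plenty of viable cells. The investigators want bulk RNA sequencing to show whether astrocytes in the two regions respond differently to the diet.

The decisive step is to remove O4-positive cells before adding ACSA-2 beads. Oligodendrocyte-lineage cells survive debris removal and accompany astrocytes through selection, probably because some display the same antigen, ATP1B2. They can constitute a third of the product, leaving astrocytes at about 60%. Prior depletion brings astrocytes to roughly 85%. Extra ACSA-2 columns are unlikely to achieve this, and myelin removal beads may miss cells with little myelin.

Work in cold PBS containing 0.5% BSA, incubate at 2–8°C, and centrifuge at 300 × g for 10 minutes. These amounts suit up to ten million cells, but confirm them against your datasheets.

1. Pool about five mice per regional replicate. Dissociate with papain, then remove debris and red cells.
2. Apply Fc block for 10 minutes, followed by the recommended dose of anti-O4 beads for 15 minutes.
3. Wash, centrifuge and resuspend in 500 µL. Apply to a rinsed MS column on the magnet, followed by three 500 µL washes. **Collect all the liquid, which holds the astrocytes.**
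4. Pellet these cells and incubate for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL.
5. Wash, centrifuge and resuspend in 500 µL. Load a new column, wash three times and elute in 1 mL off the magnet. Repeat with another column.
6. Set aside a sample for ACSA-2, O4 and viability staining. Pellet and lyse the remainder. Striatum may require an ultra-low-input library.

The evidence for these purities is limited and applies to this age, so first compare yield and purity in a suspension sorted both ways. Check each region and diet, since uneven contamination can resemble a dietary response. If O4-positive cells substantially exceed 5–10% of live singlets, titrate the beads or deplete again.

Depletion is incomplete and spares microglia. Regard myelin and microglial hits as possible carry-over until in situ hybridization locates them within astrocytes.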